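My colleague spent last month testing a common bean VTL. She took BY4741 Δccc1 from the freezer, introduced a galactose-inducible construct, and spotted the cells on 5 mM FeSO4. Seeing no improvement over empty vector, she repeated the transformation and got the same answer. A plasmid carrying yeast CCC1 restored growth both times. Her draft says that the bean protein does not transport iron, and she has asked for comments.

The draft's conclusion should wait for a test in DY150 Δccc1. This W303-derived background can show rescue by plant VTLs that appear inactive in BY4741, which makes it the better starting strain. Her second transformation reproduced the result in the same host, so it could not detect this problem. Likewise, rescue by Ccc1 does not show that a weaker transporter would register.

She should request the DY150 mutant and its parent, then rebuild the whole panel: parent with empty vector, and mutant with empty vector, bean VTL or Arabidopsis VIT1. A VTL already known to complement would strengthen it. She should spot fivefold dilutions on selective galactose plates with and without 5 mM FeSO4 and, provided the controls behave, look for growth beyond the empty-vector mutant. Lower iron, immunoblots and microscopy come afterwards if it still fails.

The background effect is thinly documented and may not apply to her protein. For now, she can write: "The gene did not complement in BY4741. This is inconclusive because VTL complementation can depend on strain background."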